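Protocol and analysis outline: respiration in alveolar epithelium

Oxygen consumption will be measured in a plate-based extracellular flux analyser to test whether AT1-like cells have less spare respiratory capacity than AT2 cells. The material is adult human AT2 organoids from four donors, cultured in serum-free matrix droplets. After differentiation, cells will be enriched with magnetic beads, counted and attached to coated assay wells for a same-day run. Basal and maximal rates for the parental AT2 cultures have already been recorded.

Respiration is interpretable only if cells arrive undamaged. Combining LATS inhibition with removal of Wnt activators and growth factors can make adult organoids vacuolated and resistant to separation, so injury could masquerade as low reserve.

Ten-day cultures will therefore stay in fully supplemented expansion medium, which permits AGER induction, and receive a LATS inhibitor for seven days. Dosing will start at 10 µM TRULI, with changes every two to three days.

Release in TrypLE at 37°C may still require thirty minutes. Operators will pipette and view samples every four minutes, washing in cold medium once most cells are separate. Because AT2 cells persist, beads will select for AGER. Both fractions will be rewarmed and must respond clearly to an uncoupler. Spare capacity, calculated as maximal minus basal respiration per live cell, will be compared within donors.

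Neither the enrichment nor this readout is established, so extra domes will be used to check live AGER-positive yield and epitope survival. Conclusions will apply to a predominantly transitional population.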